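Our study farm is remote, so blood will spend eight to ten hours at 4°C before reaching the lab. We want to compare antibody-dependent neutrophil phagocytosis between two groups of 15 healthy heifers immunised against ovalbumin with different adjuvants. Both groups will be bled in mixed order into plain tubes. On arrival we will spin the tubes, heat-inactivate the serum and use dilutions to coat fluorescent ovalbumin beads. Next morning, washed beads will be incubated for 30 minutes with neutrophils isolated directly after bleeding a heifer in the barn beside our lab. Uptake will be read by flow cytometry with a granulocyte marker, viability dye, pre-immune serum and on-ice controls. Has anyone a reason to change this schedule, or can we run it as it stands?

The schedule depends on which components must survive the journey. Neutrophils deteriorate over hours and respond badly to chilling and rewarming, but those in the transported blood are discarded with the clot. The study animals contribute only serum, and antibodies are stable for far longer than ten hours at 4°C.

Plain tubes contain no anticoagulant to chelate the calcium and magnesium needed for uptake. Cold slows clotting, but eight to ten hours allows ample time. Prolonged contact with the clot may release some haemoglobin and platelet or leucocyte mediators, which could affect neutrophils directly. However, the serum is diluted and the beads are washed before meeting the cells, so little should carry over. Mixed bleeding order also spreads storage time across both groups.

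Complement could decay unevenly in transit, but heat inactivation removes its activity from every sample while largely sparing IgG. Any aggregates formed by heating would arise under identical treatment in both groups, and pre-immune serum reveals uptake unrelated to immunisation, including any caused by the ovalbumin or bead surface itself. Antibody bound to beads should remain stable overnight under ordinary cold storage.

The responding neutrophils come from beside the laboratory and are isolated immediately, so they experience no transport delay. A single donor gives both groups the same effector cells, and washing removes free serum antibodies that might react with them. The granulocyte marker and viability dye exclude irrelevant and dead cells, while the on-ice control estimates surface binding without ingestion.

The delay thus falls on the stable component, and the fragile one is used fresh. The schedule can run as it stands.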